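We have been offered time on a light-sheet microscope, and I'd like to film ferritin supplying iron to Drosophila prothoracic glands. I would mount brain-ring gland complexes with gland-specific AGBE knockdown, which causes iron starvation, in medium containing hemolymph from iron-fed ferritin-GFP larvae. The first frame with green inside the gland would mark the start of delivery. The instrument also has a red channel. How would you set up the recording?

The usual first move is to maximize green sensitivity and wait. However, cultured AGBE-knockdown glands respond to this hemolymph with a substantial drop in red-fluorescent heme precursors and no detectable GFP. If that holds on your instrument, a green movie would miss the whole response.

Record both colors at intervals for 24–48 hours at 25 °C. Use 100 µl hemolymph per 1 ml Schneider's medium plus 10% fetal bovine serum. Give medium-only glands identical illumination so that bleaching cannot pass for recovery, and include fat bodies secreting transferrin-1-GFP as a positive control. Report when red falls below the medium-only curve as the onset of visible rescue.

"How much can I trust the red signal, and what if it never drops?"

It shows relief of starvation signs in these cultures, but ferritin's role remains an inference. Back it with gland iron measurements, and try ferritin-depleted hemolymph before naming the carrier. If red persists while fat bodies rescue, check hemolymph dose and donor iron loading. If fat bodies fail too, fix the culture conditions before filming again.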